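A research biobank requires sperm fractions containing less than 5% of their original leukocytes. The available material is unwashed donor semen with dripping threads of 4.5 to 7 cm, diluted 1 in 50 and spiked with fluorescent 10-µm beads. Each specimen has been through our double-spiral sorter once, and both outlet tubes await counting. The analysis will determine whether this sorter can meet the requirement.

The existing tubes cannot settle feasibility. Semen this viscous can initially divert most large beads outward without disturbing sperm. We will recirculate the outer fraction to reach four passes, discarding each inner fraction. Purification should begin after one or two conditioning passes, which seem to remove gel-like material, though this is unproven.

Overall carryover will be c1 × c2 × c3 × c4, using each pass's separately measured fraction of beads retained. Raising c1 to the fourth power would greatly overstate contamination. Acceptance also requires visible inner-wall bead focusing and confirmation with real leukocytes.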